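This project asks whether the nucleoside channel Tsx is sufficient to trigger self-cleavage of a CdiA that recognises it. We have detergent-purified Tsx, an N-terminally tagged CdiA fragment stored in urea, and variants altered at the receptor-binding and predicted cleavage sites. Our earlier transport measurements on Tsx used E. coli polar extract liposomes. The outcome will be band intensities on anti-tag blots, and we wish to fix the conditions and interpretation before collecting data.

**Primary membrane.** We will begin with DMPC (14:0 PC). A lipid that supports a receptor's own job need not let CdiA insert. BamA illustrates this, since it folds barrels in polar extract, yet its CdiA partner needs saturated C10–C14 PC to cleave and does best in DMPC. Using only our transport lipid could therefore lead us to declare Tsx insufficient in error.

**Reconstitution.** We will mix 200 µl of 10 µM Tsx in Tris-buffered saline, pH 8, containing 0.03% dodecyl maltoside, with 40 µl of sonicated aqueous DMPC at 20 mg/ml. After five minutes on ice, the mixture will receive 8 ml of detergent-free buffer and be chilled for 30 minutes. Vesicles will be pelleted at about 250,000 × g for two hours, resuspended in 200 µl and briefly sonicated to translucency. Receptor-free vesicles will be made identically.

**Measurement.** Reactions will contain about 2.5 µM receptor and 1 µM CdiA, diluted from urea immediately before use. We will sample over four hours, controlling the temperature at 25 °C because DMPC melts near 24 °C. The endpoint is cleaved/(cleaved + uncleaved).

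**Interpretation.** Receptor dependence requires cleavage clearly above that in matched empty vesicles. A small background will not disqualify DMPC. For the BamA system, the guide is about one molecule in ten without receptor and seven or more with it. The binding variant should approach background, and the cleavage-site variant should remain whole.

**Weak signals.** We will pellet and carbonate-wash a 30-minute sample to assess insertion separately, since it should precede most cleavage.

**Lipid comparison.** The preference for DMPC rests on one BamA-binding fragment and may not hold for Tsx. We will therefore vary chain length and headgroup, always with and without receptor, before accepting a negative result. Other temperatures or blends might alter the ranking, and our conclusions will not extend to membranes containing lipopolysaccharide.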